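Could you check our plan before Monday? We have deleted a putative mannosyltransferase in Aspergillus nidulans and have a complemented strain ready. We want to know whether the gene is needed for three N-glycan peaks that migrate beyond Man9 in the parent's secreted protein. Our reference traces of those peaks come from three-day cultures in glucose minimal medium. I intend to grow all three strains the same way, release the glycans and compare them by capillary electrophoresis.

Comparing strains in minimal medium alone is the usual approach, and it fails when the parent makes none of the product there. Aspergillus fumigatus, for example, shows Och1-dependent glycans in Sabouraud broth but resembles its deletion mutant in minimal medium. Such cases call for other media and a constitutively expressing strain.

Your parent, however, already makes the three peaks in the medium you propose, so their loss would be visible. Go ahead, with an uninoculated blank. Assign a peak to the gene if the mutant and blank lack it and complementation restores it.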